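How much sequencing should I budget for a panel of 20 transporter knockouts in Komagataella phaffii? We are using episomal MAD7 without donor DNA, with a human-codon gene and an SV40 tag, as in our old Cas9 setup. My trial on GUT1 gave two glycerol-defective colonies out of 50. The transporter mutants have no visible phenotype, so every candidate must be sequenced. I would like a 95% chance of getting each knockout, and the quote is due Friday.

At your present rate, you would need about 74 colonies per gene, or nearly 1,500 reactions. That follows from n = ln(0.05)/ln(1 − p), with p = 0.04. I would budget for a new plasmid first, because your low rate is typical of MAD7 carrying SV40 in this yeast, however well that tag served Cas9.

Replace SV40 with the nuclear localization signal from K. phaffii Set7, fused in frame at the C terminus. Choose the coding sequence along with it. Human optimizations differ severalfold even with Set7, so your current gene might remain mediocre. Have a sequence validated with Set7 synthesized unchanged, or test a few versions side by side.

Rerun GUT1 on 40–70 random colonies and recalculate. If p reaches 0.6, four colonies meet your target, and at 0.2 you need 14.

Treat those numbers as minimums. The supporting evidence is mostly from GUT1, and many MAD7 guides fail elsewhere. Allow several guides per transporter, check the rate at each locus, and use Cas9 for stubborn genes if you can.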